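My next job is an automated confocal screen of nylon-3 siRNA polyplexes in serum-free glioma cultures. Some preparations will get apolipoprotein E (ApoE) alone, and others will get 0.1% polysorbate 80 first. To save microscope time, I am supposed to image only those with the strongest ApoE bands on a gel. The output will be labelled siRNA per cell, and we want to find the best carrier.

The shortlist matters more than any microscope setting. Polysorbate pretreatment strengthens the ApoE band, but it also leaves uptake in these cultures no higher than with free siRNA. Picking the darkest bands would fill my plate with carriers that don't get in. Using a microscope won't rescue that choice.

I'll give the imaging slots to polyplexes that receive ApoE directly, at 12.5 µg/mL for an hour at room temperature. Every plate also needs uncoated polyplexes as the mark to beat and free siRNA as the floor. If a surfactant stays in the screen, it gets wells both with and without ApoE, so I can separate their effects.

Nylon-3 complexes cling to cell surfaces, and I mustn't count those as delivered. I'll check my image ranking by flow cytometry after trypan blue quenching. Direct coating should give roughly 70% more uptake, but the gain in silencing is less sure, so I'll also measure target mRNA against a scrambled control.

I'm dropping the gel shortlist and the precoat, and ranking carriers by internalized siRNA and knockdown.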